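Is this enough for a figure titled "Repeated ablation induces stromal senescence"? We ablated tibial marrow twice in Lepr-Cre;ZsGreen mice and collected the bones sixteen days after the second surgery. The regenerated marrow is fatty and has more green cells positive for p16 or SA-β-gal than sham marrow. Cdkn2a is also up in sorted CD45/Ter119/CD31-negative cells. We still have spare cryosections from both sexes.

Hold the title until you have stained those spare sections, because your positive cells are probably mostly adipocytes. Repeated ablation drives Lepr-lineage stroma into fat, which stays green, and a fat cell's flattened nucleus easily passes for a stromal one. The qPCR cannot identify the stained cells, since that gate is mixed and most mature adipocytes are lost during preparation.

Combine each marker with perilipin and LepR antibodies, and use z-stacks to decide which cell owns each positive nucleus. Divide green cells into adipocytes, perilipin-negative LepR-positive stroma, and others. For every mouse, record total cells (N) and positive cells (P) per marrow area in each class. Dividing a class's P by the summed P tells you where the signal lies, while P/N tells you how often that class is positive.

Compare N and P/N with shams within each sex. Your title requires at least a higher P/N in stroma. If fat dominates, describe increased senescence-associated markers predominantly in Lepr-lineage adipocytes. Evidence for this pattern is limited, so let your own counts decide.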